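Dear colleague,

A plant biologist would naturally assume that an inducible gene does nothing until the inducer arrives. Yet an auxin-producing construct can leak enough hormone to push cells toward callus growth unprompted. The control has already had a dose, and the gene's contribution is underestimated.

A microbiologist may likewise trust octyne to halt bacterial ammonia oxidation in sediment. Much can continue, possibly depending on which bacteria live there, and it gets booked to archaea. Both researchers have a blank that contains the very thing under study.

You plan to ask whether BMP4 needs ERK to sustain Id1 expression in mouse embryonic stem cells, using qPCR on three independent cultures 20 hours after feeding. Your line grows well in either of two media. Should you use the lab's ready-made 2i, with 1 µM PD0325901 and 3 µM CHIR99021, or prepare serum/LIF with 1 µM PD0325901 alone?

Your inhibited culture is that blank, and any expression supported by lingering ERK would be booked to other pathways, just as the bacteria's work is. You could miss a real requirement.

Although the PD doses match, the media needn't suppress equally. CHIR can allow phosphorylated ERK back from about eight hours, well before your harvest, while PD alone holds it down through 24.

Choose PD alone in serum/LIF. Adapt for two passages, include uninhibited cultures, and run each with and without BMP4. The rebound isn't found by everyone, so blot both media at 1, 4, 8, 12, 16 and 20 hours. Call the response independent only if it survives with phosphorylated ERK suppressed at every point.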